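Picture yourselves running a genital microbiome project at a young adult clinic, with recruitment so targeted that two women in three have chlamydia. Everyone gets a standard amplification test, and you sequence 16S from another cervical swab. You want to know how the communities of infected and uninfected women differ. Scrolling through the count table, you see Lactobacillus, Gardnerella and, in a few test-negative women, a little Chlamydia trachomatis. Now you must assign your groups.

Those few women are probably mostly infected. You may object that the diagnostic detects far fewer organisms, but its swab still had to collect them. At this prevalence, even 95% sensitivity means about 9% of negatives are missed cases. So keep the reads, run replicate chlamydia-specific qPCR on separately extracted specimens, and reclassify whoever confirms. The evidence here is modest, so check that blanks and women negative both ways don't amplify similarly. Where chlamydia is rare, contamination is a stronger suspect. In your clinic, assuming contamination risks leaving infected women among your controls.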